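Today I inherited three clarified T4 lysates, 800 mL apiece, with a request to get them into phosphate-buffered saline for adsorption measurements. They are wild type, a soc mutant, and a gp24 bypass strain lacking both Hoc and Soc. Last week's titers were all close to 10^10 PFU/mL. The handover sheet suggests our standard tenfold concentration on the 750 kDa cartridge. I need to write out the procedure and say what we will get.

The third genotype changes my plan. Losing Hoc alone would hardly worry me, but strains missing gp24 as well can lose infectivity in hollow fiber, even below 0.7 bar. I cannot assign it the wild-type yield.

1. I will ask what titer the measurements require. Adsorption assays often need no concentration.

2. I will put the bypass strain through Sepharose 4B by gravity in the final buffer and collect the void-volume peak, splitting the material across runs as needed. It must stay cool and near neutral pH. Without Soc, it could lose most of its titer within hours in saline at 37 °C.

3. If the pool is too dilute, I will grow a richer lysate or try precipitation or gentle centrifugal concentration on an aliquot. Neither treatment is known to be safe for it.

4. Before committing any mutant to the cartridge, I will pilot a portion beside wild type, matching the full run's pressure, flow and number of pump passes. Most of the lysate stays in reserve, and an unpumped aliquot sits in final buffer for the same time.

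5. I will titer the input, exchanged material, concentrate and permeate in replicate that day. For each stage, recovery = (output titer × output volume)/(input titer × input volume). This is the deciding number, since a titer that doubles during tenfold concentration means only 20% was recovered.

6. I will trace whatever is missing. Plaques in the permeate mean leakage, a decline without pumping points to buffer or temperature, and phage in a rinse means holdup. Any remaining loss specific to the mutant suggests mechanical damage.

7. I will scale up only when repeated pilots supply enough infectious phage, then retiter before use.

The evidence for this weakness is narrow. Hoc may brace the head, but an accompanying change in the major capsid protein could also contribute. I will quote yields once I have measured them.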